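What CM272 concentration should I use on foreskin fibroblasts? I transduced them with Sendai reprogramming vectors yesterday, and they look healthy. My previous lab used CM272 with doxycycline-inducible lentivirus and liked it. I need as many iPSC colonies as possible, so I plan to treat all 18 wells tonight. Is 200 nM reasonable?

Every colony you hope to count depends on Sendai continuing to replicate its RNA, and CM272 activates antiviral interferon genes in fibroblasts. Treating tonight could leave you with no colonies in any of the 18 wells. Give them ordinary medium.

Your old lab's experience doesn't transfer. CM272 can roughly triple lentiviral yield by helping the factors bind chromatin, without increasing their expression. If the vector disappears, that help is worthless, and setting up another plate won't fix it.

There isn't much evidence yet, and interferon is the suspected cause rather than a proven one. If you can spare six wells, give three vehicle and three 200 nM for 48 hours, counting on nothing from the treated ones. Check OAS1, MX1 and MX2, then follow Sendai RNA and viability this week. Declining RNA in healthy cells suggests restriction rather than toxicity. Compare colonies per cell seeded around day 30.

Next time, use the drug after episomal transfection, or return to lentivirus. Don't bank on washing it out before Sendai, since that schedule is untested.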